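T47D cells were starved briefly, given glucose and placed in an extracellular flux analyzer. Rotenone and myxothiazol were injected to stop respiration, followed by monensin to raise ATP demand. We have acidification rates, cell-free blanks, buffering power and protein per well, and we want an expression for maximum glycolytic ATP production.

The sensor registers acid from any source. Blank-corrected acidification, divided by buffering power and protein at one ATP per proton, therefore gives G = glycolysis + other acid. The respiratory correction is now zero and removes nothing.

Without sugar, the first term should vanish. So treat glutamine-only and pyruvate-only wells identically, obtaining B ≈ other acid. Limited evidence suggests B/G can reach about a sixth.

Glycolysis equals G − B only if glucose leaves that background unchanged, which is unproven. Report G, B and B/G, and trust conclusions that hold for both G and G − B.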